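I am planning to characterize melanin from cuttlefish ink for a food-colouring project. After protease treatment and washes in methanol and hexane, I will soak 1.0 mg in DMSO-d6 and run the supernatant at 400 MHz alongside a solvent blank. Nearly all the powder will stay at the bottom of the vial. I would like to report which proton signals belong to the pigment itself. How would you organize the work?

Plan on three extracts of one pellet. With so little dissolving, a minor soluble compound can dominate the first, and a solvent blank will not expose it. Limited evidence from human brain neuromelanin shows that peaks can wash out even after solvent washing. For cuttlefish ink, that is a risk to test.

Stir your powder very slowly in 0.7 mL of DMSO-d6 for 48 hours, centrifuge, and save the liquid. Do this twice more with fresh solvent. Add equal amounts of an internal standard and acquire matching water-suppressed spectra. Take an ink-free blank through all the same tubes and reagents, and disregard its peaks.

Then compare peak ratios. A signal that drops relative to the rest comes from something separable, although it might still be native to the ink. A lasting signal is a candidate for assignment, with covalent attachment unproven. If all signals weaken together, you are exhausting the soluble material and should rely on diffusion spectroscopy (DOSY) of the first extract. Otherwise, continue until the ratios hold steady and assign from those spectra.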